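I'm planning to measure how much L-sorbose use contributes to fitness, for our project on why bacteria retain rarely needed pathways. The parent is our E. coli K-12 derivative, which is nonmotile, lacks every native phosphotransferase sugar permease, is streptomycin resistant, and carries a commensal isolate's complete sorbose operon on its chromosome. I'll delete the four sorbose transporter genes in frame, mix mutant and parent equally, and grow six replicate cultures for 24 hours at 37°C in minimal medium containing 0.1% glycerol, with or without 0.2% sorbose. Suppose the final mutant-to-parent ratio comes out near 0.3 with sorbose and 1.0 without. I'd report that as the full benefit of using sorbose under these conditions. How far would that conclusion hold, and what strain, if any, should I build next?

My first concern is whether the mutant really stops using sorbose, since residual uptake would hide part of the benefit. Another phosphotransferase permease would be the likely route, but those are all absent, and the pathway needs sorbose phosphorylated during entry. An in-frame deletion should spare downstream genes, and nonmotility rules out chemotaxis. Streptomycin resistance is shared, while the ratio of 1.0 without sorbose argues against a general deletion effect.

Next I wonder what sets 0.3. Assuming equal yields per gram, a small inoculum and complete consumption, each strain gets 0.05% glycerol and the parent also gets 0.2% sorbose. The ratio would be 0.05/(0.05 + 0.2) = 0.2. If sorbose gave only 60% as much biomass, it would be 0.05/(0.05 + 0.12), or about 0.29. So the result is roughly what a private food supply predicts, and it probably reflects the recipe more than a growth-rate difference.

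Could the mutant share the benefit through acetate released by the parent? With equal yields, transferring a tenth of the sorbose's value gives (0.05 + 0.02)/(0.25 − 0.02), or about 0.30. That fits too, so these sums cannot distinguish sharing from lower yield or unfinished sorbose. Sharing would leave the competitive measurement valid, but make it understate the total growth that sorbose supports. Deleting more of the operon would not prevent it.

I also notice that both strains carry most of the operon, so the control says little about the whole cost of retaining it. That is a separate question from the benefit of use.

I would build no further strain for this claim, and I am fairly confident that the deletion abolishes sorbose use. I would report the result as the full net competitive advantage, about 1/0.3 = 3.3-fold, for these concentrations, this starting mixture and one 24-hour culture.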